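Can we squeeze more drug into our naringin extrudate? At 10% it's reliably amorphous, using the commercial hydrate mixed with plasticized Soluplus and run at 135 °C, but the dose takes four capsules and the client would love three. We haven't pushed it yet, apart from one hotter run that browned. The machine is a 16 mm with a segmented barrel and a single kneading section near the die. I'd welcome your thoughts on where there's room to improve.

Probably, yes. Three capsules need only 13.3% at the same fill weight, so I'd try 13.5% and 15% at your current settings, the latter to check your margin.

If crystals appear, move some kneading upstream and bring the early zones quickly to 135 °C, keeping the throat cool. Naringin hydrate can soften well below the dried material's melting point, so it may mix more easily before losing its water. For that reason, vent after mixing and skip pre-drying the drug. Next I'd try side-feeding it into molten Soluplus just before a kneading section. If DSC and hot-stage microscopy show it turning amorphous as it dehydrates and then recrystallizing, cool that melt below the recrystallization temperature first. Watch the melt temperature, since extra kneading could bring back the browning.

Compare with your 10% product by polarized microscopy, XRD, dissolution and a month at 40 °C/75% RH. If you top out at 12%, about 11% more fill still gets you three capsules.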